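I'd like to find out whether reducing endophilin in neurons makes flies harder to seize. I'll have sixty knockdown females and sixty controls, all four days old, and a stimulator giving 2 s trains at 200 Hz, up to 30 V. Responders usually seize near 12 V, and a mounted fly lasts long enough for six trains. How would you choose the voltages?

With six trains per animal, most challenges would be repeats, and responses often shrink on repetition. People retaking a social stress test can stop brooding over it, possibly because it is no longer new. Your lower voltages would amount to that first visit, leaving the higher ones to underestimate susceptibility.

Weak trains can apparently protect flies against later seizures, even five minutes on, and some genotypes more than others. Your knockdown could thus stay quiet without having a high threshold.

To check, randomise thirty of each genotype to 5, 10, 15, 20, 25 and 30 V, and thirty to the last three voltages alone. Allow five minutes between trains and stop at the first seizure. Compare the fractions seizing within each arm, and believe in baseline resistance only if both show it.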